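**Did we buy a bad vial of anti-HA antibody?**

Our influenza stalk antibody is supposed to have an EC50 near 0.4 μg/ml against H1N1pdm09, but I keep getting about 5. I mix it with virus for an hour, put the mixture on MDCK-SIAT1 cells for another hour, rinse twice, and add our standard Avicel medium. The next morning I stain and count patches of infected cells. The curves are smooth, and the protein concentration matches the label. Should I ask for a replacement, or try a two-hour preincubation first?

**Best answer**

Before doing either, put the antibody in your Avicel.

A patch appears only if virus enters a cell and then spreads to its neighbors. Stalk antibodies are known for blocking fusion, so preincubation feels like the important step, but much of their effect on patch counts can come later. They probably bind new HA on infected cells and hinder the production and spread of progeny. Your rinse removes the antibody before that stage, which can cost you around tenfold in apparent potency. A longer preincubation would still leave the whole night uncovered.

1. Infect confluent cells in 24-well plates for one hour at 37°C, aiming for 30 to 60 foci per well.
2. Replace the inoculum with 0.5% Avicel **containing antibody at the full final concentration**. Eight threefold dilutions from 20 to about 0.009 μg/ml will bracket your expected 0.4.
3. Stain for nucleoprotein after 16 to 20 hours.
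4. Count only clusters of at least five infected cells, and settle that rule in advance. Counting lone cells would hide blocked spread.
5. Calculate percent inhibition as 100 × (1 − treated foci / untreated foci), then fit against log concentration for the EC50.

You may be able to drop preincubation altogether. The support for that is limited to one antibody in one cell line, so check yours. Run three schedules together, at least in triplicate: antibody throughout, antibody in the overlay only, and your current washout. Take the washout series up to about 40 μg/ml, and divide each EC50 by the value for antibody throughout.

If the overlay-only ratio is one within replicate scatter, you can skip preincubation. If the washout ratio is large and continuous exposure brings you near 0.4, your vial is fine. Ask the supplier about their timing and focus definition too, and state yours when you report the result.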